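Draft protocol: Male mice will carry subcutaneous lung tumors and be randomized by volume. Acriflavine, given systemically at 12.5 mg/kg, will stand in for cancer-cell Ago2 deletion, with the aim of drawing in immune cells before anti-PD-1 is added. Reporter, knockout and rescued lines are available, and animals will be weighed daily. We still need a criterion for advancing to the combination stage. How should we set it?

Comments: This design exchanges a local alteration for an exposure that spares no tissue. Such an exchange can harm the very cells that the local alteration recruits, while still improving the headline measurement.

Anti-PD-1 needs those recruits, so a failed combination could wrongly discredit Ago2. Whereas deletion gives about three times the leukocytes and depends on adaptive immunity, acriflavine can cut leukocytes by half and slow tumors just as well without T and B cells. It can do so with reporter, knockout, rescue and weight checks all satisfactory. The reason is unsettled, and evidence from other groups is mixed, so let a direct test decide.

1. List the drug's other activities, including topoisomerase inhibition, which might damage dividing leukocytes.
2. Run drug and deletion, each against its control, in intact and Rag2-deficient hosts.
3. Quantify CD45+ cells per milligram near day five and at a later point.
4. Advance only if both interventions increase infiltration and require adaptive immunity. If the drug fails either test, evaluate another compound before adding anti-PD-1.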